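Dialysis is meant to clear small molecules from a protein. Yet a shortened DNA-unwinding enzyme can emerge from a night of it still working without added ATP, probably on fuel that it has kept. Longer dialysis exposes the requirement.

Similarly, human UDP-glucose dehydrogenase made in bacteria holds on to a bacterial inhibitor through routine purification. Its slow start looks intrinsic until an alkaline borate wash strips the passenger away. Both proteins appear to begin the assay with something that nobody added.

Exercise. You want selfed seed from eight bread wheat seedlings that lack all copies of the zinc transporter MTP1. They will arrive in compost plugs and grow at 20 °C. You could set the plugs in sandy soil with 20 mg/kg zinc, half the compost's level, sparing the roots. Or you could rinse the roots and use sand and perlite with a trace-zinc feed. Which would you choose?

Solution. The first option trusts that a modest background is negligible. For a sensitive system, what is carried over or already present may be a full dose. The plug resembles the proteins' cargo, but soil also keeps supplying zinc, so cleaning alone won't do. You would get plants of normal height and no selfed seed, and might wrongly acquit zinc.

Choose the second. Ordinary compost can make these knockouts male- and female-sterile through zinc toxicity, and halving the zinc is insufficient. Wash off all compost, use equal volumes of sand and perlite, and give feed containing 0.005 µM zinc sulfate three times weekly until maturity.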